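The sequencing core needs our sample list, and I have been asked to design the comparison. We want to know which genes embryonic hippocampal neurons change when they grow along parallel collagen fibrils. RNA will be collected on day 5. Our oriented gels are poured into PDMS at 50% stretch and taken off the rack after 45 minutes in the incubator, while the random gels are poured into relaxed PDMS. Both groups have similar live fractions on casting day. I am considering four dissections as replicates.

Before counting replicates, I have to fix how the oriented group is made. At 45 minutes the collagen has set, and taking it off the rack compresses a solid network around the cells. I should expect most of them to die by day 3. Neither their rounded shape at casting nor the matching early stains rules that out. By day 5 I could be comparing injured survivors with healthy cultures and calling the difference a response to alignment. More dissections would only repeat the confounding.

I will make fresh gels and take them off the rack at the first appearance of short fibrils, around five minutes on the bench. They can then finish setting for 30 minutes at 37 °C. A dry run with fluorescent collagen will identify the shortest hold that orients our lot. The random gels will get the same temperature schedule.

Simply stretching less is no dependable substitute, because the effect of late release at lower strain is unknown. The evidence on delayed death is also only qualitative, so I want my own check. Sister gels from both groups must show comparable day 3 staining and metabolic activity, and the oriented ones must have parallel, unbuckled fibrils, before I extract any RNA.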